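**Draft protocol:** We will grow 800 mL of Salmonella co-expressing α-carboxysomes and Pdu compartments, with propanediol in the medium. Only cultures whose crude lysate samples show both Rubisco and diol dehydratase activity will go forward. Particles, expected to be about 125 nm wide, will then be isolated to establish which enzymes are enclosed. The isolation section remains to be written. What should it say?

**Comments:** Failed expression would be most people's concern, but your lysate screen covers it.

The unwritten section will keep a small part of the material and use it to describe the rest. Recovery depends on properties such as stickiness and clumping, which can differ among the very things being sought. Certain staphylococcal surface peptides, for example, are under-recovered from broken cells, possibly because they leave with the debris.

Here either compartment could be the casualty, and its enzyme would seem active but unenclosed. The carboxysome method yields Rubisco without detectable dehydratase, and the Pdu method does the reverse, despite the similar widths. Since this is unexplained, don't improvise a hybrid.

1. Divide the culture into two 400 mL portions before lysis.
2. Run the standard carboxysome protocol on one, from sonication through to 10–50% sucrose at 105,000 × g for 30 minutes.
3. Run the standard Pdu protocol on the other, using 25 mL of its B-PER II mixture with 25 mg lysozyme, and collecting clarified particles at 20,000 × g for 20 minutes.
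4. Measure both activities in each preparation.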